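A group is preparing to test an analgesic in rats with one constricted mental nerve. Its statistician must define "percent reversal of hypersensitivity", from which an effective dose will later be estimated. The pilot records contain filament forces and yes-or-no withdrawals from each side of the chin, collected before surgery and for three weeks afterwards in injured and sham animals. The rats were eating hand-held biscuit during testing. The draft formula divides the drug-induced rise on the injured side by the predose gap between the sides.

A chin threshold describes the rat in the state in which it was tested. About 12 days of training to rear and eat continuously from the fingers makes the chin accessible, but thresholds during feeding average about 16–32 g.

First derive the range. A staircase locates a threshold only if it brackets it, so stopping at 15 g loses many readings. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g, whose mean log step is δ = log10(40/1.6)/7 = 0.20.

Next estimate each threshold. Start at 8 g, descend after a fast withdrawal, ascend otherwise, and collect six responses around threshold. If the momentary log threshold varies normally about μ, the probability of withdrawal at force F is Φ((log10 F − μ)/σ), where Φ is the cumulative normal. Fix σ at δ and fit μ by maximum likelihood. The threshold is 10^μ grams. Assign and flag 40 g when nothing evokes withdrawal.

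Now consider the denominator. Let both sides start at log threshold b, and let surgery change the injured side by i and the uninjured side by u. The gap is (b + u) − (b + i) = u − i. It equals the injured side's loss only when u is zero. Yet the uninjured threshold can roughly double after constriction, giving u ≈ 0.3 and a substantial gap even when i is zero. The draft formula would then measure reversal of a deficit that does not exist.

Instead, calculate H = s − i, where s is the mean change from baseline on the operated side of shams. Only if H is convincingly positive, calculate reversal as 100 × D/H, where D is the injured side's log threshold rise after drug minus its rise after vehicle.

The drift is documented by only one laboratory, so estimate u from the pilot. Keep fasting and rewards constant, and check whether the drug alters appetite, which could itself shift D.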